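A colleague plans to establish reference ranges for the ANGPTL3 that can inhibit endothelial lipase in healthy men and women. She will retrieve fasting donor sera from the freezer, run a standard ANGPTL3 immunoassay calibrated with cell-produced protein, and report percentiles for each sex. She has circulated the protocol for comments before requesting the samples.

This protocol would produce ranges for total protein, far above the trimer concentration. Cell-produced ANGPTL3 is largely trimeric, but the leading form in healthy serum is full-length monomer. Since mutants unable to trimerise lose most or all inhibition, that monomer is probably inactive.

She should use clone 1G12 twice, biotinylated for capture and ruthenium-labelled for detection, on streptavidin Meso Scale Discovery plates with verified trimer standards. Monomers then contribute little because their only epitope is occupied. ANGPTL3/8 inhibits about equally well and needs its own range. Any other clone must first respond clearly to wild-type trimer, but not L124A monomer, in separately spiked, size-fractionated sera where a total assay finds both in different peaks.

The freezer stock also needs checking, because nobody knows where the monomer forms. She should compare stored serum with immediately assayed plasma from the same new draws, including recovery of added trimer. Similar trimer shares would argue against storage losses without proving that monomer circulates. If shares match, she can use the bank. If plasma's is higher, she should collect fresh plasma.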